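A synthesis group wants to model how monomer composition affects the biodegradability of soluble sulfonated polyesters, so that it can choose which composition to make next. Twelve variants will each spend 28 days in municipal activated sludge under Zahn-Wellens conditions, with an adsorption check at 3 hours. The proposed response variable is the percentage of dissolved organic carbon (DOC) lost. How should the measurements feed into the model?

Start with the fate of the added carbon. Let M be the fraction mineralized, B the fraction built into biomass, and X the fraction leaving solution in any other way. Then

fractional DOC loss = M + B + X.

Treating this sum as biodegradation assumes that X is small. The adsorption check supports that only at 3 hours. By day 28, a soluble sulfonated polyester in activated sludge can exceed 70% removal while oxygen uptake indicates only about a third biodegraded. A model fitted to DOC would reward X as much as M.

A second measurement must therefore respond to oxidation. Measure oxygen uptake and DOC in the same sealed pressure-sensor bottles, using NaOH traps and enough headspace oxygen for the polymer plus 1–1.3 mg per mg solids. Calculate

percent biodegradation = 100 × (test uptake − blank uptake) / theoretical oxygen demand.

Biomass formation normally keeps this below 100%, and a pass requires 60%. Tabulate DOC loss separately as removal, fit the model to the oxygen percentages, and choose the next composition from that fit.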